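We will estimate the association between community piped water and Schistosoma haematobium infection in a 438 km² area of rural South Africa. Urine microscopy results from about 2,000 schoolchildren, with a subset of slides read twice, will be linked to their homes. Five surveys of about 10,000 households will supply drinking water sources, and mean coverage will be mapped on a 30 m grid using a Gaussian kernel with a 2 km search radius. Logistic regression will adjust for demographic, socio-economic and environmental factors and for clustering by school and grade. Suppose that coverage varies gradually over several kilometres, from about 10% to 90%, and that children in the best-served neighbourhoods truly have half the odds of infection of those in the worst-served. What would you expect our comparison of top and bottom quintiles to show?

The comparison should show lower odds of infection in the top coverage quintile, with an adjusted odds ratio near 0.5, perhaps slightly closer to 1.

The 2 km radius defines each child's community, so it is reasonable to ask whether another choice would give a different result. That would happen if coverage changed sharply over a few hundred metres, so that smoothing blended well-served and poorly served neighbourhoods, or if the window held too few households for a stable estimate. Neither applies here. Coverage changes gradually over several kilometres, and a Gaussian kernel gives most weight to homes well inside its search radius. At the average density of about 23 households per km², each window contains roughly 290 households, which is ample for distinguishing 10% coverage from 90%.

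The quintile comparison also depends only on how children are ranked. Smoothing will flatten the peaks and troughs a little, but children in the best-served areas will still rank near the top and those in the worst-served near the bottom. A somewhat smaller or larger radius would mainly swap children between adjacent quintiles, and hardly any between the extremes. The radius is therefore a sound choice for this landscape.

Precision should be adequate, with about 400 children per quintile. As a rough illustration, a prevalence of 20% in the bottom quintile would correspond to about 11% in the top, or 80 infected children against 44. The 95% confidence interval would be roughly 0.33 to 0.75, widening somewhat after allowance for covariates and clustering by school and grade.

The design is well suited to the question, and the expected finding is that children in the best-served communities have about half the odds of infection of those in the worst-served.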